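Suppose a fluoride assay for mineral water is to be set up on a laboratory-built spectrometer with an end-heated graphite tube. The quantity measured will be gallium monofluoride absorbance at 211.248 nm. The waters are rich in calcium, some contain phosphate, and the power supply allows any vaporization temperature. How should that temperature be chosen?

Most analysts would start hot, perhaps at 1600 °C, to drive everything off. But consider what produces the reading:

Absorbance = sensitivity × fluoride concentration + overlapping absorption.

Extra heat does not improve sensitivity, since the GaF signal peaks near 1200 °C. Calcium can then reduce it further. In simple 0.1 mg/L fluoride solutions, 200 mg/L calcium removes about a fifth of the response at 1600 °C and almost none at 1300 °C. Phosphate contributes to the overlap term, much more strongly at 1600 °C. Both terms thus favor about 1300 °C.

Matrix effects on sensitivity remain, so dilute toward 0.1 mg/L fluoride and obtain the slope by standard addition. The overlap term survives that calibration, so inspect the spectrum too.

This behavior is known for a zirconium-coated platform with palladium–zirconium modifier, and its extent in this tube isn't established. Compare replicate recoveries at both temperatures against acid-matched standards heated identically. Add calcium and phosphate separately at the waters' levels, since opposite errors can cancel. Build the assay around 1300 °C.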